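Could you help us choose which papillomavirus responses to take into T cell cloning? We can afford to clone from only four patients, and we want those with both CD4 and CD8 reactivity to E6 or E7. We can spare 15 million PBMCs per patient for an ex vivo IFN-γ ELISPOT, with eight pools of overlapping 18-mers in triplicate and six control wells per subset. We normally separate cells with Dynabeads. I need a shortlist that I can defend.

Your shortlist depends on giving each subset conditions in which it can respond. With a shared low peptide dose, you may miss CD8 responders entirely. With a shared high dose, CD4 counts may drop to around a third. Either could exclude the patients you want.

You also need 30 wells per subset, and conventional depletion of two half-samples supplies only 15. Recover the rest by assaying CD8 cells directly on their selection beads. Without any added antigen-presenting cells, they yield counts close to those of CD4-depleted PBMCs. This works in one direction only, as bead-bound CD4 cells may lose most of their signal.

1. Pilot the procedure in known responders, comparing bound CD8 cells with CD4-depleted PBMCs from the same starting number. Titrate both fractions with equal DMSO, because the CD4 penalties rest on little evidence. If you have a cytometer, confirm that CD8 removal exceeds 95%.
2. Suspend each patient's 15 million counted cells in 2.5 ml of PBS with 2% serum.
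3. Rock them for 20 minutes at 4°C with washed anti-CD8 Dynabeads, allowing five to ten per expected CD8 cell.
4. Place the tube on the magnet, transfer the liquid, and clear it again. Spin this down for the CD4 wells.
5. Rinse the retained cells twice and reserve them, still on beads, for the CD8 wells.
6. Take up each fraction in 3 ml of culture medium and load 100 µl per well.
7. Add each peptide to 3.3 µg/ml for CD8 or 0.33 µg/ml for CD4. Include a common viral CD8 epitope pool, accepting that not everyone recognizes it.
8. Incubate for 24 hours and calculate spots per 500,000 input PBMCs.

Choose patients clearly above background in both fractions. Keep marginal cases in reserve, since the performance of bound cells on very weak responses is uncertain.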